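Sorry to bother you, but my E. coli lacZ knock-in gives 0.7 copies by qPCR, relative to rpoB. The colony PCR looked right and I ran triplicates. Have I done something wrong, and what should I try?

You probably haven't done anything wrong, as 0.7 is about what a correct single copy can give. The rpoB gene lies close to the replication origin and lacZ is much farther out, so growing cells contain more copies of rpoB. Repeat with DNA from a fully stationary overnight culture, or better, use a reference gene within about 10 kb of lacZ, outside the homology arms. Either should bring you closer to 1. To check, measure that nearby gene against rpoB in your original DNA and in the parent harvested at the same growth stage. If position is the cause, both should also read about 0.7.

The next likeliest cause is ordinary assay bias. A ratio of 0.7 is only half a cycle, which slightly different primer efficiencies can produce, and triplicates won't reveal that. Run a five-point dilution series for both pairs and correct for the measured efficiencies, aiming for 90 to 110%.

Less likely, your colony is a mixture of edited and parental cells. Restreak it and test three or four colonies with primers outside both homology arms, running the parent alongside. You want only the knock-in band. If your insert disrupts lacZ in a Lac-positive parent, an X-gal and IPTG plate makes this easy, because leftover parental cells give blue colonies.

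I'd start with the restreak and that PCR, then sequence the product. If it shows the right insert with no parental band, go ahead and use the strain, even if the qPCR stays a little below 1.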